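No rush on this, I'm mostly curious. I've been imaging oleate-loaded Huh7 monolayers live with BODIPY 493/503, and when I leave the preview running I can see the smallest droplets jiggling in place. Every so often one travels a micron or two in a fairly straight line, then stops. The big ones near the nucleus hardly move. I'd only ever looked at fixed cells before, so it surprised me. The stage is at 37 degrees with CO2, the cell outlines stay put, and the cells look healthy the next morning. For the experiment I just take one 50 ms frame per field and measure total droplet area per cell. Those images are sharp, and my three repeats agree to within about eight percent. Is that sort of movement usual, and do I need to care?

Yes, that movement is usual, and it doesn't matter for your measurement. Small droplets jiggle because of thermal motion and the general activity of the cytoplasm. The occasional straight runs are typical of motor-driven transport along microtubules, either of the droplet itself or of an organelle it is attached to. Large perinuclear droplets move less because they are hemmed in by the ER, the cytoskeleton and each other.

Even a droplet travelling at a brisk 1 µm per second covers only 50 nm during your 50 ms exposure, well below the roughly 250 nm resolution of a good objective. Moving within the cell also leaves its area unchanged. The odd small droplet will slip into or out of focus, but that averages out and contributes little to the total. With sharp images, healthy cells and repeats within about eight percent, I'd carry on exactly as you are.

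If you're curious to see more, record a spare well at two to five frames per second for a minute, keeping the light low because BODIPY 493/503 bleaches. A maximum intensity projection over time in Fiji will show the runs as streaks and the jiggling droplets as spots, which makes a nice lab meeting slide.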